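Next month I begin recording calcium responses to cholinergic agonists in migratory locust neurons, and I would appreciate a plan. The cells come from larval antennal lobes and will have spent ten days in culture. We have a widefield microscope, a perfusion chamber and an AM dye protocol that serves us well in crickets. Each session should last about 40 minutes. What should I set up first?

Sort out the dye first. Your cricket protocol may yield little usable signal, because locust neurons in culture rapidly wall off and eject several standard AM indicators. Order Cal-520 AM and load 8 µM for 90 minutes at 30 °C. Before trusting agonist responses, add the ionophore calcimycin at 5 µM, immediately in some dishes and at 40 minutes in others. Strong, comparable rises show that the dye reports calcium throughout. Reports of failure come from a single laboratory, so give your cricket dye the same test if you want to keep it.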